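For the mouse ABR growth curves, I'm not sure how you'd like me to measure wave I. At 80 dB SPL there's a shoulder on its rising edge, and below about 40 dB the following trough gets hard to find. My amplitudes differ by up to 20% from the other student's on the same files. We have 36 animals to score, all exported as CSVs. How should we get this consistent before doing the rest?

I'd measure from the main wave I peak to the following trough, ignoring the shoulder, which is probably the summating potential. Your 20% difference most likely comes from choosing different landmarks, so compare your picks on the worst few files, then agree on these rules:

- Use identical filtering, such as 300 to 3,000 Hz with zero phase shift, unless the exports are already filtered.
- Stack each animal's traces and follow wave I down from 80 dB, where it usually peaks around 1.2 to 1.8 ms. It should get later as the level falls.
- Take the trough as the lowest point before wave II, within about 1 ms of the peak.
- If the trough is unclear or the wave doesn't exceed the noise, flag it as unmeasurable rather than entering zero. Fit slopes over a common range, probably 40 to 80 dB.

If the low levels matter, measure from prestimulus baseline to peak at every level as a separate curve, though this is more sensitive to drift and the summating potential.

Have a script propose picks from the CSVs and save latencies and manual corrections. Both score the same five animals, blind to group, aiming for agreement within about 5 to 10%. Then split the rest with groups balanced between you, so scorer differences can't mimic a group effect.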